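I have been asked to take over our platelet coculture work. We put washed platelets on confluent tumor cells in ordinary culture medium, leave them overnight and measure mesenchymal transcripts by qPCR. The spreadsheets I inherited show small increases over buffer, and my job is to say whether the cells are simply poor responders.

Before I blame the cells, I should think about what the platelets meet first. They leave a citrate buffer and enter medium with millimolar calcium, where they probably activate before touching a cell. More platelets would face the same conditions, and thrombin would bypass the tumor-triggered activation I care about.

So I need an EGTA titration, with the chelator going in just ahead of the platelets. I will look up the medium's calcium and center the series there. For DMEM, that means 0, 1, 1.5, 2, 2.5 and 3.5 mM. I expect the best result near 2 mM and possibly almost no induction beyond 3 mM.

Every dose gets buffer, platelets at 2 × 10⁷/mL or TGF-β at 20 ng/mL, with RNA collected at 18–20 hours. I will keep whichever dose gives the most platelet induction without shifting baseline, attachment or the TGF-β response.

The mechanism is inferred and support is limited, so my zero-EGTA wells must tell me whether this helps. I will also compare baselines, since abundant starting vimentin shrinks fold changes.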